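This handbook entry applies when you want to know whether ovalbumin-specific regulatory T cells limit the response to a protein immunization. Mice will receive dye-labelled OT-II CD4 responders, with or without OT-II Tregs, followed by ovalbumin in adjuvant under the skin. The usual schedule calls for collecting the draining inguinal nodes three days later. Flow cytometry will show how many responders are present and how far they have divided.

1. Collect the spleen along with the nodes. In mouse coronavirus encephalitis, Tregs matched to the responders' epitope can increase responder numbers and dye dilution in the node while reducing numbers elsewhere, making suppression resemble enhancement. That reversal has not been established for immunization, but the spleen provides a check without extra mice.

2. Use congenic markers to separate responders, transferred Tregs and host cells. Unlabelled Tregs that stray into the responder gate look like extensively divided responders.

3. Obtain absolute numbers for both organs, because percentages shift when other populations change. Multiply the ratio of responder events to bead events by the beads added, then divide by the fraction of the organ in the tube.

4. Compare dye profiles between groups at each site, since numbers alone do not show how much the cells have divided. The dye resolves about nine divisions at most. Leave out the expansion index if there are very few undivided or very few divided cells, as it is then unreliable.

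5. Read the two organs side by side. Extra responders in the node with a shortage in the spleen suggest that cells are being held in the node. If your project needs to distinguish division from exit, a first thing to try is repeating both groups under FTY720, which blocks egress.

6. Let the paired result set the next step. If the Treg group has fewer, less-divided responders in both organs, report support for suppression on day 3. If the organs disagree, or show no decrease, run both groups for days 4 and 5 with the same measurements before concluding that the Tregs boost the response or fail to restrain it.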